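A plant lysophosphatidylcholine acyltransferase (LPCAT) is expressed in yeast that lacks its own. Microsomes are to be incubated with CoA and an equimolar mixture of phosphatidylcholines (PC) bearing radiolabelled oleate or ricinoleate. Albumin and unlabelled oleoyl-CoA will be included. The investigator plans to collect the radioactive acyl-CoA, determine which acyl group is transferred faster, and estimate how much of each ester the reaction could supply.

**1. Which detail should catch your attention?**

Ricinoleoyl-CoA is being made in yeast microsomes. Their thioesterases hydrolyse it about five times faster than oleoyl-CoA, and albumin protects only oleoyl-CoA to a useful degree. Even with an unlabelled trap, nearly all transferred ricinoleate becomes free acid and partitions into chloroform. Plant LPCATs tend to remove ricinoleate three to six times faster than oleate, yet the acyl-CoA fraction would suggest that they avoid it.

**2. How should transfer be measured?**

First incubate each acyl-CoA with empty-vector microsomes at the working albumin concentration to see how much survives.

Next deliver 9 nmol labelled PC to freeze-dried microsomes containing about 40 µg protein. Add 200 nmol CoA, 1 mg bovine serum albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate for one hour at 30 °C, alongside an empty-vector control.

Extract with acetic acid and chloroform/methanol, retaining both phases and the denatured albumin, which binds most of the acyl-CoA. Resolve the chloroform phase by thin-layer chromatography and count each free fatty acid. Wash the aqueous phase and protein three times with chloroform, then saponify, acidify, extract, separate and count those fatty acids.

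For each acyl group, transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity. The control term covers both empty-vector fractions. The ratio of the two totals gives selectivity.

**3. What supports counting free acid as product, and what can be harvested?**

Phospholipases also produce free acid, so run a reaction with dithionitrobenzoic acid (DTNB) in excess over free thiols. It scavenges CoA and should leave only traces of both products if release requires CoA. Omitting CoA merely halves release, because hydrolysis of the trap regenerates it. This supports a ricinoleoyl-CoA intermediate indirectly.

Only surviving acyl-CoA counts towards preparative yield. To obtain ricinoleoyl-CoA, recover the free acid and pilot a separate chemical or acyl-CoA synthetase conversion.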